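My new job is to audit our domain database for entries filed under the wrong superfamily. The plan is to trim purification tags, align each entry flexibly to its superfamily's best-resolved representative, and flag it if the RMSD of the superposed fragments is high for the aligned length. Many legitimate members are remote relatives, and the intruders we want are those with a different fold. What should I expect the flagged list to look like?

I notice that each entry gets rearranged to resemble the reference before I ask how closely it resembles the reference. An audit depends on wrong things fitting badly. When parts can move independently, almost anything assembled from ordinary parts fits better, and the evidence against it shrinks.

A misfiled domain will have helices and hairpins much like the representative's. What gives it away is how they are packed, and the aligner is free to alter that. So I expect a reassuringly short list that misses some intruders, and I could end up calling the database cleaner than it is. Tightening the cutoff would start flagging remote relatives too. I can't say how large the loss will be, but bent RMSD is known to separate these classes less well than rigid RMSD, even with bends penalized.

I'll keep the aligner's residue pairings and throw away its fragment transformations. For each entry, I'll go back to the original Cα coordinates and fit all N pairs with one rotation and translation, rejecting no outliers. Using trusted members and deliberately misfiled domains, I'll tune RMSD − mN and its cutoff to catch the most intruders while passing 90% of true members. Entries above the cutoff get flagged. Since a true relative with a large hinge motion may land there too, I'll inspect those cases and consider scoring their parts separately before reassigning them.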